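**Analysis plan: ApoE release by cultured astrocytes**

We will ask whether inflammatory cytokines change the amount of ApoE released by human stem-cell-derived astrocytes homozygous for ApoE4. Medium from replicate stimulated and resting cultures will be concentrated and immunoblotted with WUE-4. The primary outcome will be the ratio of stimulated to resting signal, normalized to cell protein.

**Rationale.** Sialic acid lowers the WUE-4 signal of ApoE3 from Huh-7.5 hepatoma cells, even after SDS-PAGE. That finding comes from another cell type and isoform, but astrocyte ApoE4 cannot be presumed exempt. If cytokines alter sialylation, resting controls on the same membrane may not cancel the bias.

**Preparation.** Each concentrate, resting or stimulated, will supply a neuraminidase digest and a buffer-only mock digest, both incubated for one hour at 37°C. We will run replicates together and verify that any upper bands merge into a faster band with enzyme.

**Calculation.** We will sum all ApoE bands within each lane and normalize to cell protein. The stimulated-to-resting ratio will then be calculated separately for digested and mock-digested aliquots.

**Interpretation.** If the two ratios differ by more than the scatter among replicates, we will conclude that sialylation affects the undigested comparison in these astrocytes. Both ratios will be reported, and the digested ratio will serve as the primary outcome.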